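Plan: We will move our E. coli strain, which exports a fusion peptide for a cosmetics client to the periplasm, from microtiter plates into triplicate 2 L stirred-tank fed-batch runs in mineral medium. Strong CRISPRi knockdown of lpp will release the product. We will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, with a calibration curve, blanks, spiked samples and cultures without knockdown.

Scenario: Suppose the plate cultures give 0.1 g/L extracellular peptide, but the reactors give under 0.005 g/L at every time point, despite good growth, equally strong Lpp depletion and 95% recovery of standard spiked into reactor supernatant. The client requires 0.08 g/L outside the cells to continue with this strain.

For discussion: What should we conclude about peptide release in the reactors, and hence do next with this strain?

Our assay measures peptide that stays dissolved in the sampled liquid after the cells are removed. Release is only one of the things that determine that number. The peptide must also survive acidification and clarification. Does 95% spike recovery show that it does? It does for free peptide, but our product comes from the periplasm of cells whose outer membrane has lost its main anchor. Such cells shed vesicles, and peptide inside them could be cleared away with the acid precipitate while the added standard stays dissolved. Reactor medium might favor or stabilize those vesicles, so success in plates does not exclude this. We cannot be sure of enclosure, but it would fit good growth, strong depletion and almost no signal at any time.

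We should not yet conclude that release failed, or alter the strain. Our next step is to take reactor supernatant that has been neither acidified nor filtered, dissolve any membranes by heating in SDS, and run it on a Tricine gel beside a peptide dilution series. A sample from before production will reveal host bands of the same size. If the product band corresponds to at least 0.08 g/L, the strain meets the requirement and the extraction is what needs work.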